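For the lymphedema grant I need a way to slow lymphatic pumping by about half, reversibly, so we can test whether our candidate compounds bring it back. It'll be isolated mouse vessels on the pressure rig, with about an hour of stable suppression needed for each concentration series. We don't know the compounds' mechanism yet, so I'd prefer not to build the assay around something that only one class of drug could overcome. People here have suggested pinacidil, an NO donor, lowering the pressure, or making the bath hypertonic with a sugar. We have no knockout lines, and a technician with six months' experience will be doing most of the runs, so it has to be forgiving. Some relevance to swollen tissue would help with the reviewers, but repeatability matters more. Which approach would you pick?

I'd lower the pressure. It is quickly reversible, easy to hold for an hour, and doesn't tie rescue to one drug target.

Use popliteal or inguinal-axillary collectors, since mouse mesenteric vessels pump poorly. Equilibrate at 37°C and 3 cmH2O, then lower both ends together until frequency halves, often around 0.5 to 1 cmH2O. Confirm 15 minutes of stability before dosing, and finish with washout and a return to 3 cmH2O. Run vehicle time controls, and report amplitude and ejection fraction too, since these also change with pressure. Keep the bath level constant and check the pressure zero daily, because a millimetre of water matters here. Keep glucose near 5 mM, since levels above about 20 mM can nearly stop popliteal vessels at low pressure.

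The other options suit follow-up work:

- An NO donor is the best second assay for reviewers, since it mimics inflammatory suppression and lymphedema doesn't involve low luminal pressure. Perfuse fresh, light-protected sodium nitroprusside, titrating from about 10 nM, and expect some drift.
- Pinacidil, at roughly 0.1 to 1 µM, is the fallback if low pressure gives erratic pumping. However, vessels easily go from slowed to stopped, and it favours compounds that block KATP channels or depolarise the muscle.
- Hypertonic sugar is my last choice, because cell shrinkage has many effects and oedema fluid is roughly isotonic. The sugar matters too: mannitol may not slow mouse popliteal vessels at all, while high glucose slows them through KATP channels and so shares pinacidil's bias.

Have your technician first show that five or six vessels hold at 40 to 60% of baseline for an hour.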